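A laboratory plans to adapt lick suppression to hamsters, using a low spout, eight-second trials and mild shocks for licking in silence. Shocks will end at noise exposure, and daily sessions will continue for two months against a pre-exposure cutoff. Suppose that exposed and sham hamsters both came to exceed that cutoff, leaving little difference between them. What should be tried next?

A louder exposure is tempting, but it could not explain or correct a change in shams. What both groups share is the loss of the consequence that taught them to hold back. Wherever restraint depends on an occasional cost, repeated cost-free attempts erode it.

The hamsters would probably be learning that silence is safe, and their rising counts could bury any tinnitus effect. Abandoning the species would be premature. In rats, continued light punishment holds controls steady without erasing tinnitus-like licking, although that balance cannot be assumed for hamsters.

Try a small new cohort in which the shock schedule never changes at exposure. Set each animal's current at the minimum that makes it leave the spout. As a starting point, use one-second shocks after no more than half of silent licks, never during the first two seconds, and at most ten times a session. Take the cutoff from four stable sessions under these rules, then apply the same rules daily to exposed animals and shams. Expand the experiment only if shams stay within the cutoff while some exposed hamsters remain above it.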